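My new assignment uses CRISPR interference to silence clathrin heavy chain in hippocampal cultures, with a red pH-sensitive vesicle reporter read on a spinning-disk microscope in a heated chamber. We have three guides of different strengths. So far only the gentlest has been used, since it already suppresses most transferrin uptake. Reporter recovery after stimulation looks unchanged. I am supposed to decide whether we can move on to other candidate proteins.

Add the stronger guides and several sampling days, aiming for at least 90% silencing of the protein. For each condition, I'll quantify background-subtracted clathrin staining relative to untransfected neighbors, then use that as the horizontal axis for both uptake and recovery rate.

Suppressed transferrin can't justify dropping clathrin. A quarter of the usual amount largely fails that assay while still supporting retrieval, which gives way at about an eighth, heated chamber or not. Other groups' results conflict and our design differs, so I'll locate the drop myself before calling anything independent.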